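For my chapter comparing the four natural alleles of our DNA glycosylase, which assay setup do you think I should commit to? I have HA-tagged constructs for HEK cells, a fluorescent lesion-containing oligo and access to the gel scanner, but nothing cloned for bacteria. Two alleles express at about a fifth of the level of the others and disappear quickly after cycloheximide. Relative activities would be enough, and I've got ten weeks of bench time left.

I'd commit to anti-HA immunoprecipitation from HEK cells, with oligo cleavage assayed directly on the beads. It uses what you have, washes away endogenous glycosylases and gets the unstable alleles assayed within hours. It also skips elution, which may cost a fragile enzyme its activity.

1. Transfect one 10 cm dish per stable allele and about five per unstable allele. Include empty vector at the larger scale and a catalytically dead mutant.
2. Lyse cold with protease inhibitors, bind for two hours, and wash with 300 mM NaCl, then assay buffer. Assay straight away, since bound enzyme may lose activity even at 4°C.
3. Incubate with 20 nM annealed duplex at 37°C in 20 mM HEPES pH 7.5, 75 mM KCl, 1 mM EDTA, 1 mM DTT and 0.1 mg/mL BSA, keeping the beads suspended and sampling from 2 to 60 minutes.
4. Cleave abasic sites with 0.1 M NaOH at 90°C for five minutes, add formamide, and scan a 15 to 20% urea gel.
5. Divide initial rates by the HA signal from the same beads, blotted within the linear range.

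Allow three weeks for optimisation and four for at least three independent transfections, leaving three spare. Report abundance and activity per protein separately, since an unstable allele may be catalytically normal.

If the weak alleles give too little signal, try expressing all four at 30°C. Bacterial cloning is only worthwhile if you later need absolute rate constants, and those two may well be insoluble there.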